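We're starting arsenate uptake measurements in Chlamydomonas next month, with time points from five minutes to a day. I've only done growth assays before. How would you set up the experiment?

I'd use triplicate mid-log cultures at about a million cells per mL, washed into TAP with phosphate lowered to 10 µM, since phosphate competes with arsenate. Add 1 µM arsenate and sample at 0, 5, 15 and 30 minutes, then 1, 4 and 24 hours.

Filter 10 mL onto 1 µm polycarbonate, rinse three times with ice-cold 1 mM phosphate buffer to remove surface arsenate, and digest in nitric acid for ICP-MS. Normalise to cell counts and include cell-free filter blanks and an ice-cold adsorption control.

Calculate uptake from the early linear points, because cells later excrete arsenic. Save filtrates to check for arsenite and phosphate depletion.

Pilot one flask first, raising the dose if the signal is weak, and stagger your starts to make the early points manageable.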